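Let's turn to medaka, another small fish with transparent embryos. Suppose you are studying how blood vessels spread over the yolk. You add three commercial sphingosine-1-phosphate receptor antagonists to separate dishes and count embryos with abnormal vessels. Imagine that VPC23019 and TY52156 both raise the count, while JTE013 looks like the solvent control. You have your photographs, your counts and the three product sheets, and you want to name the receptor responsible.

Counts like these arise when a drug leaves the water, enters the embryo and inhibits whichever receptors it can at the concentration it reaches. The product sheet describes mammalian receptors, so it guarantees none of this in medaka. Read literally, it would point you to receptor 3, the target your two active drugs share.

Zebrafish show why that is unsafe. There, TY52156 at 100 µM behaves as a selective S1pr1 blocker. VPC23019 at 50 µM seems to block S1pr1, S1pr2, S1pr3a and S1pr5a, and JTE013 at 50 µM should not be expected to rescue excess S1pr2. The evidence is thin, and neither receptor divergence nor poor uptake has been established as the cause. You cannot transfer those assignments to medaka, but you can borrow the test.

First, find out which receptors the yolk vessels express.

Second, inject mRNA for each medaka receptor into its own group of one-cell embryos. Zebrafish starting amounts run from 20 pg for s1pr2 to 300 pg for s1pr3a or s1pr5a, so titrate each separately until you get a reproducible defect. You now have a phenotype whose cause you know. If a receptor gives nothing scorable, this assay cannot assess it.

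Third, divide every group among vehicle and each antagonist at several doses, including drugs that supposedly spare that receptor. The zebrafish window is 5.5 to 24 hours after fertilization, but medaka develop more slowly, so work out yours by stage.

Fourth, compare the fractions affected. This is the decisive step, because a drug counts as selective only at a dose that rescues one receptor's phenotype and none of the others. If it rescues nothing, its failure to alter yolk vessels rules out no receptor.

Finally, repeat your vessel experiment with the validated drug and dose, and confirm the answer by knocking out the gene.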